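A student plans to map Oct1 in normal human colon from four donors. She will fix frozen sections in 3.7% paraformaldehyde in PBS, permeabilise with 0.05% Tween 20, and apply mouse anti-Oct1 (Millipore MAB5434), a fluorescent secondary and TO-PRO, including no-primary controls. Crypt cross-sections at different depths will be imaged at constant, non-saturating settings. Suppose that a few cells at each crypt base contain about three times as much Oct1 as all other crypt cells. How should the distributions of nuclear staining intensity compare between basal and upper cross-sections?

Let's follow Oct1 from the nucleus to the histogram. We start with a DNA-binding protein in frozen tissue, cut a section and crosslink it in place. Prompt fixation leaves little chance for it to wash away, and we have no reason to expect selective loss from the richest cells.

Next the antibody has to reach it. Tween at 0.05% is a mild permeabiliser, which might worry us with intact cells. Here, though, freezing has disrupted membranes and sectioning has opened many nuclei. Access would have to be about threefold worse specifically in the Oct1-rich cells to erase their advantage. Some general broadening of intensities is much more likely.

Then we turn bound antibody into a number. A fluorescent secondary and constant, non-saturating settings keep the response roughly proportional, but background compresses the ratio. If background equalled the ordinary nuclear signal, we would see twofold instead of threefold, which is still visible. The no-primary controls estimate much of that background, and TO-PRO lets us measure mean intensity within epithelial nuclei, leaving out mucus and stroma.

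So we expect upper cross-sections to give a single peak of modest nuclear intensity. Basal cross-sections should have their main peak in about the same place, plus a small bright group or right-hand tail approaching three times that intensity after background subtraction. Some basal cuts will miss those few cells altogether. The medians should be similar and the basal mean only slightly higher, so the clearest comparison is the fraction of bright nuclei.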